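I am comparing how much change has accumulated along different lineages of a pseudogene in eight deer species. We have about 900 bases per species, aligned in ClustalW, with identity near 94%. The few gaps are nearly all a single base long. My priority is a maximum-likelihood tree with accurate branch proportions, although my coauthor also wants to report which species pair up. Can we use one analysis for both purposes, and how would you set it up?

Plan on two runs. Model indels column by column for your branch proportions, and treat gaps as missing for your coauthor's pairings.

Using the richer model for everything is tempting, but ClustalW merges some unrelated sites even in close sequences. The resulting spurious histories can cost that model its whole lead in topology. Its lead on normalized branch score can persist, at roughly ten percent, provided gaps stay very short.

These expectations come from a limited range of simulated conditions, so check them as follows.

1. Evolve deer-like families along known trees.
2. Discard the gaps and realign exactly as you did before, making sure the realigned identity and gap content resemble the pseudogene's.
3. Fit both treatments to the true and realigned versions.
4. For proportions, rescale every tree to a mean branch length of one and calculate its branch score distance from the truth.
5. For pairings, compare success rates using 100 × (indel − missing) / max(indel, missing).

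Bootstrap across simulated trees, and make each choice from its own realigned result.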